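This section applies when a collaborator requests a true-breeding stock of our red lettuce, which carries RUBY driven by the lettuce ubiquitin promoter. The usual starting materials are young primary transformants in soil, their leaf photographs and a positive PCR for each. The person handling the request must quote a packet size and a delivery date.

1. Budget 0–50 selfed seeds for each uniformly deep red plant. Apparent male sterility makes the normal thousand unrealistic, however healthy the foliage or yellow the pollen.

2. Retain twice the lines required, plus patchy plants, because some red lines will leave no selfed seed.

3. Apply wild-type pollen to the stigmas from the first day of flowering, using successive sowings as donors. This step matters most, since the plants still work as mothers. Label crossed heads and pick them about two weeks later.

4. Let the remaining heads self, and store their seed separately. Crossing saves the line but cannot directly give homozygotes.

5. Progeny-test red selfed offspring, since color does not prove homozygosity. For one harmless insertion, the chance that n of them include no homozygote is (2/3)^n, about 2% for ten.

6. Quote only after counting filled seed, because these yields are provisional and may differ by cultivar. Offer tens of segregating seeds, as homozygotes may never turn up.

7. For large true-breeding lots, remake the line with the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, whose lower expression usually allows selfing.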